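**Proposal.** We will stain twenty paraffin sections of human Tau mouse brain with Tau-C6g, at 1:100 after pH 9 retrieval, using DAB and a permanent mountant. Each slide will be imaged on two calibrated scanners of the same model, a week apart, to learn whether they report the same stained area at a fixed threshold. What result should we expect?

**Review.** Fading between scans might be raised, but permanently mounted DAB is stable for far longer than a week.

What made me pause was an area measurement that pools everything an antibody binds. That becomes misleading once the total is attributed to one molecule. With this protocol, Tau-C6g marks an unknown target even in brain that lacks its epitope, so the area can't establish D13 cleavage. That question would need a denaturing blot against Caspase-6-digested recombinant Tau, where a negative would still be inconclusive.

Your question, though, is whether two instruments agree about the same deposit on the same slide. Whatever put it there, both are measuring an identical object. Expect neuronal labelling and closely matching areas, with any systematic difference arising from the imaging. No additional antibody controls are needed, so stain, scan and compare the paired values as proposed.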